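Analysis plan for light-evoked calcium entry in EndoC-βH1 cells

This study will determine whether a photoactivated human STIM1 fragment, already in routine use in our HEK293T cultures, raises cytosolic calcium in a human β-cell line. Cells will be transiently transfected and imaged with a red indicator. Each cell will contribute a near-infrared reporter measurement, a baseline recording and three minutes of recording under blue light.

The primary analysis will relate response to expression for two constructs: the fragment alone and the fragment with human Orai1 on a single transcript. A pooled mean or a high brightness threshold could conceal useful activity, because an actuator limited to endogenous channels can lose effectiveness at high expression while appearing uniformly effective in HEK293T. Support for this is confined to one other β-cell line, so no effect size is assumed.

All reporter-positive cells will be eligible, including marginal expressers and nonresponders. The outcome will be (F − F0)/F0 at 100 seconds, with F0 measured before stimulation. For each construct, we will display the outcome against reporter brightness, examine the shape and calculate a two-sided Spearman correlation within each transfection. Baseline fluorescence will be displayed likewise to identify responses diminished by a large denominator.

We anticipate a negative slope for the fragment alone and little dependence on brightness with Orai1. If that negative slope appears, the combined construct will be adopted at a modest dose, provided it restores responses among bright cells. A positive slope is not required.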